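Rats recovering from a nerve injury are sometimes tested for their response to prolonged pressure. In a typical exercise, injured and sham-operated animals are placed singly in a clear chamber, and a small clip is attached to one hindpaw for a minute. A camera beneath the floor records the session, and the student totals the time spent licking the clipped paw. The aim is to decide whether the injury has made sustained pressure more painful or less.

A licking total cannot settle this question. An animal that responds strongly may shake the paw so much that it licks less, so a low total can mean either relief or heightened pain. Time shaking as carefully as licking, and continue watching after the clip is removed, when sensitized animals may lick for minutes while controls soon settle.

1. Name three main outcomes in advance: shaking time during the pinch, licking during the pinch, and licking after release.
2. Film an unstimulated baseline, about 60 seconds of pinch, and a fixed recovery period. Start with five minutes, and confirm in pilot animals that controls recover within it.
3. Mark when every shaking or licking episode begins and ends in all three periods. Report seconds and bouts, since single licks are too fast to count.
4. If one pinch score is required, calculate (shaking seconds + licking seconds) / observed seconds, counting overlap once. Always show both components, because this score is unvalidated and can conceal a switch between them.
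5. Read the outcomes together. More shaking with prolonged licking after release indicates a heightened response, even when licking during the pinch declines. Conclude that pain is reduced only if responding falls, no other pain behavior replaces it, and movement is intact.

Use the baseline to see whether the injury causes shaking or licking without a clip. Record jumps and escape attempts, and run an open-field test to assess movement and general hypervigilance. Confirm the direction with another sustained stimulus, such as mustard oil. Unchanged heat latencies or formalin licking do not exclude an effect.

The evidence for this reversal is limited and comes from mice, and competition between the behaviors has not been tested directly. Check it in your rats by plotting each animal's shaking against its licking and inspecting the bout timelines.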